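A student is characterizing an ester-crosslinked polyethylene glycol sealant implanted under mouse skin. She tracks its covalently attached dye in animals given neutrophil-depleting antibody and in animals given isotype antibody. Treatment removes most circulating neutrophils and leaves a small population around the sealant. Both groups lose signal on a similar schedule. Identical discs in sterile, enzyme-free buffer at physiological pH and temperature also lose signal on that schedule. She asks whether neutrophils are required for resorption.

Compare the half-lives in the usual way, and read their agreement as showing that neutrophils are not required for this sealant to break down. The justification follows from how the signal is lost.

Dye leaves once enough crosslinks have broken to free pieces of the network. Write the rate constant for crosslink cleavage as

k = h + c(N),

where h is spontaneous hydrolysis and c(N) is the cellular contribution with N neutrophils present. Depletion leaves a fraction f of those neutrophils, so the difference between the animal groups is

k(control) − k(depleted) = c(N) − c(fN).

This difference can be near zero because neutrophils contribute little, or because the remaining few accomplish as much as the full population. The second possibility matters for oxidation-sensitive materials such as hyaluronic acid. Resolving it there requires disabling the oxidative burst and watching degradation during recovery from ablation.

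Here the buffer discs supply another equation. They encounter no cells, so k(buffer) = h. Since they follow the same schedule as the implants, h is approximately h + c(N), and c(N) must be small. There is no substantial cellular contribution for the survivors to maintain.

The ordinary analysis therefore suffices:

1. Subtract background from each reading and divide by that disc's early baseline.
2. Find the readings on either side of 0.5, calling them F1 and F2 at times t1 and t2.
3. Calculate half-life as t1 + (t2 − t1) × (F1 − 0.5) / (F1 − F2), and record any initial plateau.
4. Using one value per mouse, estimate the difference between groups and its confidence interval. The interval shows how large an effect could have been missed.
5. Plot the buffer curve alongside both animal curves.

She can report that resorption at this site does not require neutrophils and proceeds at a pace consistent with ester hydrolysis.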